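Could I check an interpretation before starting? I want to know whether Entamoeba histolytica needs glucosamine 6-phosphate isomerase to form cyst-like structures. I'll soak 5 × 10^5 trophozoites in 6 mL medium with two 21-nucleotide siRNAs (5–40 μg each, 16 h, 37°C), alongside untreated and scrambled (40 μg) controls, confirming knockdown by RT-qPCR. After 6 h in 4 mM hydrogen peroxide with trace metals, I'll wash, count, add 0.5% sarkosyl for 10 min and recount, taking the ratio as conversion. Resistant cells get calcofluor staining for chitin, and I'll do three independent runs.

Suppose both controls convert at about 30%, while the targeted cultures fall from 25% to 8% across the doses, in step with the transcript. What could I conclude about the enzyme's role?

Let's follow the amoebae from the soak to the final ratio. They first meet siRNA, with 40 μg in 6 mL being roughly 0.5 μM, and we might worry that higher doses simply kill them. Cells that lyse or wash away never reach our first count, so they leave both numerator and denominator. To pull conversion from 30% to 8%, toxicity would have to leave nearly three quarters of the counted cells intact but unable to respond. Yet 40 μg of scrambled RNA leaves conversion unchanged. If we pool the two siRNAs, the top dose totals 80 μg and deserves a matching control, but the decline already begins within the range covered. General soaking toxicity is therefore an unlikely explanation.

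Next come peroxide and the wash. Losing more trophozoites here would enrich for resistant cells and raise apparent conversion, the opposite of our result. Knockdown cells that die but stay intact could lower it, although this would take a large, selective increase in peroxide killing. Adding a viability dye at the first count would show that. The more direct explanation is that the enzyme helps supply the amino sugars from which chitin is built.

Finally, sarkosyl dissolves cells without a protective wall, and calcofluor checks that the survivors carry chitin-like material. Cells with incomplete walls are lost here, so our number measures completion of a resistant wall. Handling losses should be similar across cultures and would not track the transcript.

We can conclude that glucosamine 6-phosphate isomerase is needed for efficient formation of detergent-resistant, cyst-like structures under peroxide stress, with the strongest knockdown cutting conversion by about 73%. The remaining 8% could reflect residual enzyme or another supply route, so we haven't shown an absolute requirement, nor that these structures are mature cysts.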